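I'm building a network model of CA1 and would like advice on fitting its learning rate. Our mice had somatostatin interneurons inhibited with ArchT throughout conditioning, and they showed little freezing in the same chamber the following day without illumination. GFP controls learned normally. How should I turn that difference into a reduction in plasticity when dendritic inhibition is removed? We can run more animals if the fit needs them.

A quick fit would assign the whole deficit to plasticity, even if the mice stored fear that they express only when those interneurons are inhibited again. Your data cannot yet separate storage from retrieval.

Train another cohort, adding ArchT mice shocked without illumination and screening for light-induced freezing beforehand. The next day, give each mouse a seven-minute session without shocks, illuminating from minute two to minute five with the original fibers, wavelength, and power. Run it in the conditioning chamber and an unfamiliar one, counterbalancing their order and the position of a separate laser-off test. You need both because somatostatin inhibition can elicit freezing in a new place, while other interventions may restore it only in the original setting.

For each session, calculate illuminated percent freezing minus initial percent freezing. If the increase exceeds that in GFP and unpaired mice and reverses afterward, your model needs retrieval that depends on inhibitory state. Reduced learning becomes a reasonable, unproven assumption if every test shows poor recall despite verified inhibition and successful control learning. This effect has not appeared consistently across laboratories, so measure it before building it in.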